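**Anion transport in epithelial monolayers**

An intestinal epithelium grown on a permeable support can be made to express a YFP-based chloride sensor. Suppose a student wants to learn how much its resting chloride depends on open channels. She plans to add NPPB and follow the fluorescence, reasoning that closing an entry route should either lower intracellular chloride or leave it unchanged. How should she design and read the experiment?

Her design must allow for an increase. In cultured hippocampal neurons, NPPB raises the chloride signal, and lowering external chloride largely prevents the rise. This knowledge derives from few cells and includes no pH measurement. In an epithelium, a true increase should be considered possible, though not presumed.

Fluorescence alone cannot decide the matter, since both chloride and acid quench YFP, and NPPB transports protons. The useful test is dependence on external chloride.

Record at least four minutes in matched vehicle, add 40 μM NPPB alone, and wait three to four minutes. Repeat with 8 mM chloride on both sides of the monolayer. In a HEPES saline, this means exchanging NaCl and KCl for 147.5 mM sodium gluconate and 2.8 mM potassium gluconate while preserving 2 mM each of calcium and magnesium chloride. A rise that persists directs attention to pH and optical interference.

The student should therefore set aside matched monolayers for the gluconate run, and score a rise that disappears there as probably chloride.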